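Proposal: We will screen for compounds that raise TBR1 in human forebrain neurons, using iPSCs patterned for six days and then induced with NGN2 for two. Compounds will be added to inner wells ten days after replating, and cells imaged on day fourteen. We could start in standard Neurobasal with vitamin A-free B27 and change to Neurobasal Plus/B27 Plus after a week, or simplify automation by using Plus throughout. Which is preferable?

Review: Edge evaporation, the standard objection to long plate assays, is largely dealt with by using inner wells.

The options differ in what the cells meet before their fate has stabilised. An exposure that merely nourishes older cells can redirect younger ones, changing the cell type on which an entire experiment is run.

Plus acts this way on freshly induced NGN2 neurons, conceivably through retinoids. It lowers TBR1 and raises posterior genes even in patterned cultures. Your readout would thus be depressed before dosing. Hits might simply counteract the medium, and compounds that need a forebrain context might be missed.

Take the first option and program the extra step. Complete patterning before doxycycline, as proposed, and use the retinoid-free medium both at replating and for every feed until day seven. Plus introduced then disturbs expression very little. Before screening, confirm that vehicle wells have widespread FOXG1 and TBR1 and low HOXA1 on day fourteen.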